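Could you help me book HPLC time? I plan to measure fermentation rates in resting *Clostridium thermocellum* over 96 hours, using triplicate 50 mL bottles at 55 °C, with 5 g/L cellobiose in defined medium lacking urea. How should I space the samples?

Your schedule assumes four days' work from an incomplete medium. Any process can be capped by an ingredient other than its fuel. Fly cells overproducing Hedgehog protein, for instance, look like poor secretors when they lack enough cholesterol to mature it.

Your missing ingredient is nitrogen, possibly needed as ammonium to activate glycolytic enzymes. Fermentation stalls after about a day with half the cellobiose left, so later samples would understate what resting cells can do.

Keep the urea and restrict sulfur, dropping sodium sulfate and lowering cysteine to 0.01 g/L. Follow OD closely through roughly one doubling, and call the plateau time zero. Then sample densely at first and at least daily afterwards, reporting each interval separately, since rates decline quickly at 55 °C. Base them on moles of cellobiose consumed less half the moles of glucose released.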